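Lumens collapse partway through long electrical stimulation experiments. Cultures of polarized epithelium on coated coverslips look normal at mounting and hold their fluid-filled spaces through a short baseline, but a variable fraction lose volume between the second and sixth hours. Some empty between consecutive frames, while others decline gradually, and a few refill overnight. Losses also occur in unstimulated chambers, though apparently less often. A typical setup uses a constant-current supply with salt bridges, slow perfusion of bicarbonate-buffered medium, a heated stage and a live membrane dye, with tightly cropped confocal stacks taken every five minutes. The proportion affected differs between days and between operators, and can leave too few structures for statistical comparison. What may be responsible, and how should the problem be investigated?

My best bet is that junctions weakened by imaging or chamber conditions rupture, with stimulation adding pressure through pumping or strain through cell migration (electrotaxis). Sudden emptying and refilling suggest rupture and resealing, while gradual loss suggests leakage, absorption or drift.

1. Review existing stacks first. Swelling before collapse favours pressure, so lower the current. A moving coverslip or clipped lumen calls for focus lock and deeper stacks.
2. Test phototoxicity by crossing field and sham with usual imaging and sparse, dye-free brightfield. If brightfield rescues them, reduce dye and exposure.
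3. Measure chamber pH, temperature and osmolality over six hours. Correct drift with gassed medium, HEPES, temperature adjustment and covered reservoirs.
4. Check for bubbles and pressure pulses, add a bubble trap, and standardize clamping, outlet height and culture age.
5. If these are domes, widen the crop, since electrotaxis may open their rims and explain the extra stimulated losses. If migration precedes collapse, try stalling it with the PI3K inhibitor LY294002 (titrate around 25 µM for MDCK), including drug-treated shams.

If collapses persist, analyse time to collapse against same-day shams, with chambers as replicates.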